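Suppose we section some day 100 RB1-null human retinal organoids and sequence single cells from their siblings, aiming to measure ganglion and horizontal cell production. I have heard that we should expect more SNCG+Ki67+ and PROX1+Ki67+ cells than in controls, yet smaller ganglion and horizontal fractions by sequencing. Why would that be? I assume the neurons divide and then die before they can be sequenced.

An antibody counts whatever expresses its target, and here proliferating cone precursors express SNCG and PROX1. Thus:

Stained cells = neurons + cone precursors + others, such as progenitors.

Sequencing assigns identity from many genes, so its neuronal share can fall while this sum rises. How much of the rise comes from cones is unknown. The fall probably reflects blocked differentiation, though death or dilution could explain it.

Rearranging gives:

Candidate neurons = stained cells − cone-positive stained cells.

That subtraction requires both labels in one cell. Co-stain every counting section with a cone marker, and tally cone-positive cells separately.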